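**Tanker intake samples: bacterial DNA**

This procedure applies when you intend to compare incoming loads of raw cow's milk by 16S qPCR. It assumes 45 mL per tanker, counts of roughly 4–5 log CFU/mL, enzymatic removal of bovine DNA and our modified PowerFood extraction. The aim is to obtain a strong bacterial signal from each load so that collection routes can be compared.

1. **Add 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE to the 45 mL sample, and mix before any centrifugation.** EDTA takes up calcium and so disperses casein. Spinning first and briefly dissolving the pellet uses a tenth as much EDTA, but delays Ct by nearly two cycles.
2. Collect the cells at 13,000 × g for 20 minutes at 4 °C and remove the fat. The pellet should look free of clots.
3. Resuspend in about 1 mL supernatant, spin for 1 minute at 16,000 × g and leave 100 µL over the pellet. This concentrates the sample for digestion.
4. Carry out the proteinase K and DNase treatments to raise the bacterial fraction. Total DNA falls about tenfold as bovine DNA is removed, so a low yield is normal.
5. Apply lysozyme, mutanolysin and proteinase K before bead-beating to help open tough cells, then finish the extraction.
6. Keep routes comparable by starting every tanker's sample with the addition in step 1.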